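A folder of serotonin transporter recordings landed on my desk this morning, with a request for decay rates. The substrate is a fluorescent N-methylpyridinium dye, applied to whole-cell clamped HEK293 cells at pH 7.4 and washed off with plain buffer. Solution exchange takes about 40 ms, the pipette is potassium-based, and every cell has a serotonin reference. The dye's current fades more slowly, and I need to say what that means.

My first question is whether the cell could be feeding substrate back to its own transporters. That happens with lipophilic amines, which slip through the membrane unprotonated and leak out during the wash. For one of those, I would want recordings at pH 5.5 and an immediate switch into saturating cocaine.

This dye is an N-methylpyridinium, though, so its charge is permanent. There is no neutral base for acid to suppress, and that route of back-diffusion is absent. The existing buffer washouts will do.

I'll subtract baselines, fit single exponentials starting after the solution change, and compare dye with serotonin within each cell. A 40 ms exchange is comfortably faster than serotonin's expected time constant of about a third of a second. If the dye is consistently slower, I'll report slow release or a slow conformational step, which these data cannot separate, and state the ionic conditions.

Reports on the amine artifact vary between labs, so anyone reusing these fits should also check the raw traces for rebounds and poor fits.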